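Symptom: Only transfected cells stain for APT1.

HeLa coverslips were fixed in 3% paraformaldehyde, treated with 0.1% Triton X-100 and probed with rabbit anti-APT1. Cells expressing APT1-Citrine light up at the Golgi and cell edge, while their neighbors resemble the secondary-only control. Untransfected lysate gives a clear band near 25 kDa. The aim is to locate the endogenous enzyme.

Likely cause: The epitope is masked, so only abundant protein shows. Citrine also appears to redirect APT1, making those cells a misleading positive control.

Remedy: Substitute denaturing retrieval for Triton. Soak fixed coverslips for 30 minutes in 5% SDS with 10 mM Tris base and 1 mM EDTA at pH 9.0, then hold at 95°C for 5 minutes. Once cool, wash repeatedly, block and probe. Look for predominantly mitochondrial labeling.

Check: Reports on this fix conflict. Test both preparations on knockout cells too, and keep whichever gives staining that depends on APT1.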